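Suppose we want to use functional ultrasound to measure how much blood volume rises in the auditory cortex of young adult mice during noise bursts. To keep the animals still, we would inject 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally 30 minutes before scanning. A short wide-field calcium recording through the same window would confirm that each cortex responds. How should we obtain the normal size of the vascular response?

A blood volume signal depends on vessels widening, and a calcium signal does not show whether they have widened. The procedure follows from that.

A vessel of diameter D and length L holds a volume V = πD²L/4, so for small changes ΔV/V ≈ 2ΔD/D. Power Doppler intensity roughly follows blood volume. If arterioles barely widen, their contribution to the ultrasound response largely disappears.

Now write ΔD/D = gN, where N is the neural response and g is the gain of the coupling. Wide-field calcium gives a pooled view of N and no measure of g. With the planned injection, sound-evoked dilation is severely diminished while wide-field calcium hardly changes. Even N is uncertain, since that pooled signal conceals substantially weaker responses in cell bodies. The calcium check can therefore pass while the quantity you want is depressed.

Nor can you divide by a correction factor. The effect is known from example recordings, which give no typical size, and laboratories differ in what they find. You have to measure D yourself:

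1. In a few mice, choose arterioles that you can find again optically through the window.
2. On separate days, image them awake, under chlorprothixene and under 1% isoflurane, using identical sounds. Add the two drugs together if you would ever use them that way, as their joint effect is unknown.
3. Record resting diameter D₀ and calculate dilation as (Dpeak − D₀)/D₀.
4. Compare each vessel with its own awake value.

If the sedative preserves dilation in your preparation, it remains an option. If it alone blunts dilation, about 1% isoflurane is the fallback, though responses will be larger, later and more widespread than awake ones. If both blunt it, stay awake or pilot another regimen.

Since the target here is the normal response, habituate the mice to head fixation and scan them awake.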